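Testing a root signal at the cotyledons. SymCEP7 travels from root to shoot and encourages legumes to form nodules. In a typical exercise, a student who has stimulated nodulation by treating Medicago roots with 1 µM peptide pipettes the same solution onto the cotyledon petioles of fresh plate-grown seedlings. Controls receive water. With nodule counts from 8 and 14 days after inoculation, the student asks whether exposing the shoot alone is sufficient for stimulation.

Such counts arise from peptide reaching CRA2 receptors in the shoot vasculature. The endodermis holds back most root-applied peptide, whereas petiole delivery avoids it, so the same solution probably becomes an overdose. On petioles, 1 µM lowers and slows nodulation, 100 nM has no detectable effect, and 10 pM to 10 nM stimulates it. The student's single dose therefore cannot settle the question. Apply tenfold dilutions spanning 1 µM to 1 pM, beginning no later than inoculation, and compare each separately with water. Remeasure this curve whenever the peptide, species or growing conditions change.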